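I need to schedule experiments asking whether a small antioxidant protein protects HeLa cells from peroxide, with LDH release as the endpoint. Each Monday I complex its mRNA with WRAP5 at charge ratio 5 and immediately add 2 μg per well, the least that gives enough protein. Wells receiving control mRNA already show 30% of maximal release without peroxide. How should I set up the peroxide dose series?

That 30% release without peroxide suggests your freshly mixed particles are injuring membranes. Subtracting it will not suffice, because injured cells may respond differently to peroxide.

Assemble both mRNA formulations now and hold them at 4 °C for 30–90 days, which can greatly reduce leakage while preserving useful expression. Support is limited to a short reporter, so first compare each with a fresh counterpart on a shared plate and blot. Once background is well below 20% and protein remains sufficient, titrate peroxide using test and control particles of matching age.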